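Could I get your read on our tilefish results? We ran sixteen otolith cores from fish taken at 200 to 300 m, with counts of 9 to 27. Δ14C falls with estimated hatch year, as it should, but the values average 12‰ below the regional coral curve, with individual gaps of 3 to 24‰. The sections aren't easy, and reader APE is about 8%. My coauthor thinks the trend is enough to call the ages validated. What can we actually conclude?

You can conclude that the counts broadly rank the fish by age, assuming similar capture years, but not that the ages are validated. On a roughly straight decline, adding five years to every count leaves the trend intact. Accuracy depends on where the points sit relative to a suitable reference.

There are four plausible sources of the offset.

1. Depth is the likeliest. Water at 200 to 300 m generally received a weaker, later bomb signal than surface corals did, so correctly aged fish can plot low if their cores formed there. Differences in juvenile depth could also explain the spread.

2. The counts may be too high. At a decline of 2 to 2.5‰ a year, 12‰ equals about five or six years. Your 8% APE measures precision, and both readers could be splitting the same annuli.

3. The cores may include later growth, which would probably lower the values and calls for tighter milling.

4. The coral curve may sit a few per mil above even shallow local fish, however tight its fit. That could explain part of the gap, but the size and sign for your region need measuring with known-age otoliths.

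I'd first plot the gaps against count, core mass and capture depth, and compare your slope and its confidence interval with the coral's. Gaps that grow with count suggest cumulative overcounting, while gaps that grow with mass suggest coring. A steady offset fits habitat or a high reference, but also a constant counting error.

The best next measurement is five or so otoliths from juveniles of secure age from the same grounds, ideally archived across your hatch years. Edges of archived adult otoliths, dated to the midpoint of their formation, can stand in only if juveniles are known to live in the same water. If these samples also sit about 12‰ low, you have an independent correction and a much stronger case. If they sit on the curve, revisit the counts and coring. Avoid correcting by your own mean offset, which would be circular. Without such material, try radiocarbon profiles from nearby hydrographic cruises, or lead-radium dating of pooled cores as a coarse independent check.

To publish now, you could write, "Core Δ14C declined with estimated hatch year but averaged 12‰ below the surface reference, consistent with formation at depth, although reference mismatch and systematic ageing bias could not be excluded."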